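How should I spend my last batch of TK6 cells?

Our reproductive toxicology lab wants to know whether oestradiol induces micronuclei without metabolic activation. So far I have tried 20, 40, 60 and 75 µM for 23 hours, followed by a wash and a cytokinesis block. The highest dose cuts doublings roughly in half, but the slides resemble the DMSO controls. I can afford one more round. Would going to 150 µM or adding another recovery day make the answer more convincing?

Spend it on doubling the exposure to 48 hours. Your present concentrations can yield micronuclei after two days of contact even when one day yields none.

Going to 150 µM would probably push toxicity past the interpretable range. Extra recovery merely gives cells more time without oestradiol. The hormone holds cells in G1, and the working hypothesis is that they need longer to get through division while still exposed.

Seed at 100,000 cells/mL, wait a day, and start these together, each with its own DMSO and positive controls.

| Oestradiol removed | Cytochalasin B, 4.5 µg/mL | Cells collected |
|---|---|---|
| Hour 4 | Hours 4–27 | Hour 27 |
| Hour 23 | Hours 23–46 | Hour 46 |
| Hour 48 | Hours 48–71 | Hour 71 |

For the bottom two rows, try 30, 40, 50, 60 and 75 µM, since toxicity changes little on day two. Set the first row's range separately, as it covers responses to short, high doses. Split any flask approaching a million cells/mL and record the split.

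Each row should top out near 50% relative population doubling, which is 100 × treated doublings/control doublings. Obtain doublings from unblocked sister flasks as log2(final count/starting count), adjusting for splits.

Accept a positive when micronuclei climb significantly with concentration and pass your historical control limits at tolerable toxicity. If only the last row responds, it still counts, and you should quote the exposure time. Three independent experiments are ideal, so disclose it if you manage fewer. Claim a negative only if every row is valid and flat, and save cells at washout for p21 or DNA content analysis. Heavy arrest would leave the timing in question, although it would not establish genotoxicity.

Only one group's findings underpin the 48-hour choice, which is another reason to keep the 23-hour row for comparison. Any regulatory submission will need a justification for going beyond 1.5–2 cell cycles.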